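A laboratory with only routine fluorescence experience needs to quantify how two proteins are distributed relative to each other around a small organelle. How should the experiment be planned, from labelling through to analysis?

Start with fixed cells, two-colour immunofluorescence and the simplest microscope that resolves the organelle, ideally with help from an imaging facility.

1. Define the measurement first. Shared patches, separation distance and enrichment need different analyses, and none proves binding.
2. Match the method to the scale. Airyscan or SIM, at roughly 100 to 140 nm, suits organelles around a micron across. Use STED, at about 50 nm, for smaller organelles or finer patches, provided both proteins label densely. Fourfold expansion microscopy is an alternative if only a confocal is available.
3. Validate the labels. Use primaries from different species, checked by knockout or knockdown, with cross-adsorbed secondaries. Alexa Fluor 488 and 568 suit Airyscan, while Alexa Fluor 594 and STAR RED suit 775 nm STED. Choose endogenous tags if antibodies fail or live imaging matters. A scarce protein can break into chance dots in STED, pulling correlation towards zero. In that case, try it as a GFP fusion in confocal mode, and give STED and Halo, which often labels more densely than SNAP, to the partner that outlines the membrane. This limits the correlation to about 250 nm resolution, so check in your pilot that it helps.
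4. Prepare samples gently. Grow cells on #1.5H coverslips, fix in 4% formaldehyde for 10 to 15 minutes, and compare 0.1% saponin with 0.1% Triton. Use a non-hardening mountant to avoid flattening.
5. Include controls. Single stains reveal bleed-through, omitting primaries shows background, and multicolour beads measure channel offset. One protein labelled in both colours shows the best overlap you can expect.
6. Acquire consistently. Image channels sequentially without saturation, using pixels of about 40 nm for Airyscan or 20 nm for STED. Select organelles using an independent marker where possible.
7. Analyse individual organelles. In Fiji, trace each perimeter at its equator, subtract background and correlate the two intensity profiles. Compare this with rotated profiles, because proteins sharing a small surface overlap by chance. Report intensities too, since changing abundance can mimic changing colocalisation. For distinct puncta, compare nearest-neighbour distances with random placement on that surface.
8. Replicate by experiment. Aim for 10 to 20 cells per condition in at least three independent preparations, analyse them blind, and run statistics on the preparation means.

Take one small pilot, including the condition with the lowest expression, all the way through analysis first. If both proteins form smooth rings, try higher resolution before concluding that they mix.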